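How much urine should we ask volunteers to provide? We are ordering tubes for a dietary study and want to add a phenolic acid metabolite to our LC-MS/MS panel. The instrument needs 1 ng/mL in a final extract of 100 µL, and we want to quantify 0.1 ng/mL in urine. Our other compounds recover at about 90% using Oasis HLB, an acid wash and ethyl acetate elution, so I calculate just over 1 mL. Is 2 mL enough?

You cannot tell yet, because the borrowed 90% could be about ten times too high. Some phenolic acids barely come through that HLB procedure, although most compounds do well.

The volume you need is (required extract concentration × extract volume) / (urine concentration × recovery × matrix factor). With a provisional recovery of 0.1, that is 10 mL even without suppression. That recovery is a thinly supported planning value, so measure yours before ordering.

Take pooled urine through HLB and Bond Elut Plexa. For each, run blanks, spike three aliquots beforehand and spike three finished extracts, using a labeled analog if the metabolite is already present. Divide the first mean area by the second to get fractional recovery. Plexa may bring the acid close to complete recovery, but check your full panel, since polar neutrals can favor HLB just as strongly.

Then obtain the matrix factor by dividing spiked extract area by solvent standard area, in both dilute and concentrated urines. Loading more urine can worsen suppression, so fix extraction first, and settle volumes and spike levels afterwards.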